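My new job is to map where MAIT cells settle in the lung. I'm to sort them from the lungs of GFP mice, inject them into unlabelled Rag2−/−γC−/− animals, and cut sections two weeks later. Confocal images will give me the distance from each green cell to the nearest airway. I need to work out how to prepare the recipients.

GFP will also mark stray conventional T cells, which expand to almost a tenth of the graft by harvest. I can make them undetectable with intraperitoneal anti-CD4 and anti-CD8, each at 0.1 mg, on day 2 and once more on day 5 or 6. That won't restrict my map to double-negative cells: CD4+ and CD8+ MAIT cells are still there later, and overall MAIT frequency changes little. I'll verify purity and absolute subset counts by tetramer cytometry against untreated recipients, then image treated lungs as a mixture of all three subsets.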